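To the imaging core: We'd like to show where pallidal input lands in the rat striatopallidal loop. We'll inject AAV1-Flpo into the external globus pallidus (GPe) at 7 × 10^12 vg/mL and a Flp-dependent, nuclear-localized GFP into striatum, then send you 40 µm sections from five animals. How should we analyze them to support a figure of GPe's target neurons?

Reply: Bright neuropil often spoils cell counts, but your nuclear label takes care of that. The analysis should instead be built around the loop. When cargo can enter a region along either limb, appearance won't identify its route, and guessing from the limbs' relative strength can be badly wrong. Location can help, provided that the limbs are laid out differently.

A reviewer will note that AAV1 travels retrogradely and may attribute your whole figure to the massive striatal output. That could be a large overestimate, since under your conditions labeling can seemingly be mostly transsynaptic. This is unexplained, and other groups have had mixed outcomes, so let's check yours.

Please send two extra sets of brains. One needs 5% FluoroGold at the same GPe site, four or more days before perfusion. The other needs labeled GPe axons, whose boutons we'll test for VGAT, VGluT1 and VGluT2, since stray cortical and thalamic axons can mimic their distribution.

We'll outline striosomes with mu-opioid receptor and count matched areas of adjacent matrix within the reporter's spread. Expect tracer cells to split about equally and boutons to be roughly five times denser in matrix. If GFP nuclei also strongly favor matrix across animals, your legend can say "putative GPe recipients".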